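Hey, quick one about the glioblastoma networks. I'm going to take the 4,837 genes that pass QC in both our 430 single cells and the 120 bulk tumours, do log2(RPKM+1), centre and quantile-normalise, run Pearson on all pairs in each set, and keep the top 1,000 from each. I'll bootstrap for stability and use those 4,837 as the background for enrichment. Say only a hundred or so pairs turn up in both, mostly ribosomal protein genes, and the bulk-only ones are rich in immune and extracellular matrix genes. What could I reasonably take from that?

You can reasonably conclude that the strongest co-expression differs substantially between the two levels, with a shared ribosomal core. The bulk-only immune and matrix pairs most likely reflect varying immune and stromal content among tumours, since genes from one cell type rise and fall with its abundance.

Pearson can miss curved relationships, but those would have to dominate the strongest links in just one dataset to explain this gap. After log transformation, strong co-expression is usually monotonic and well captured, so I'd keep it. Ten percent overlap is far above chance among roughly 11.7 million pairs, and your bootstrap will show which dataset-specific pairs are firmly ranked.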